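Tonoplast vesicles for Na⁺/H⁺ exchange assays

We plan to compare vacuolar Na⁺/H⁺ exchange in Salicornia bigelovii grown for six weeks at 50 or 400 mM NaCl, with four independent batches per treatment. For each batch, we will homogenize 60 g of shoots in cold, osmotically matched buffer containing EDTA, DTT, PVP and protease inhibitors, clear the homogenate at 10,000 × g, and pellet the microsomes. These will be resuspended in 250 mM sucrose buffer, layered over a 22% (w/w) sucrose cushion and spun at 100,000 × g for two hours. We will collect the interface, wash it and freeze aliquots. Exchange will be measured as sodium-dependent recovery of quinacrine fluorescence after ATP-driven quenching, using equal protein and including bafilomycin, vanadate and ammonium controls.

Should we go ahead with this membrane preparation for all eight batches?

A 22% sucrose cushion has a density of about 1.09 g/mL, and anything denser will pass through it. Tonoplast is usually light enough to stay on top, but that cutoff leaves limited margin, and your treatments could move the vesicles relative to it. Six weeks at different salinities may change the membrane's ratio of protein to lipid, including its load of V-ATPase. You could then collect most of the tonoplast from one treatment and only a light, unrepresentative portion from the other.

The homogenization buffer adds to that risk. Vesicles enclose the surrounding solution as they form, so buffers matched to each treatment will give them different contents. On transfer to 250 mM sucrose, those from the saltier plants may swell, burst and reseal more extensively, or retain solute that changes their buoyancy. Either could alter which sealed vesicles reach your assay.

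Your controls would not expose this. Bafilomycin and vanadate identify the pump making the gradient, and ammonium confirms that quenching reflects a pH difference, but all three describe only what you collected. Equal protein cannot correct for a population discarded with the pellet. I am less concerned about oxidation, phenolics and proteolysis, which your additives address, or about free sodium from the shoots, which pelleting and washing should largely remove.

The cushion may well work, but I am not sure enough to stake all eight batches on it, because selective recovery could look just like a reproducible effect of salt on exchange.

I would first run one pilot preparation from spare shoots at each salinity. Measure total bafilomycin-sensitive ATP hydrolysis in the starting microsomes, the interface, the cushion and the pellet, with a little detergent so that vesicle orientation does not hide activity. If the interface holds most of it, in similar proportions for both treatments, process the eight batches as written. If much of it sinks or recovery differs clearly, adjust the cushion density until both are recovered comparably, and use that version throughout.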